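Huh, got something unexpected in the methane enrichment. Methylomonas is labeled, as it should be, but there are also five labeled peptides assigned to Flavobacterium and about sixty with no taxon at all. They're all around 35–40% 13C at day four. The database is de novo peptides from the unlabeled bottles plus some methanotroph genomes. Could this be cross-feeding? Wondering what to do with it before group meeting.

Yes, cross-feeding is plausible and my best bet for the Flavobacterium signal. It often grows alongside methanotrophs on their released organics and dead biomass, and four days is long enough. Five peptides make it a lead, though, and the sixty unassigned ones could belong to anyone.

The quickest check is to plot 13C enrichment per peptide for all three groups. If Methylomonas is well above 35–40%, the others look like consumers diluting its carbon with unlabeled material. If it is also at 35–40%, enrichment can't separate them, and misassigned Methylomonas peptides become a serious possibility.

Before the meeting, I'd do the following:

- Match all 65 peptides against your methanotroph genomes, treating I and L as equivalent and allowing a few differences. Near matches suggest strain variants or de novo errors, both of which defeat Unipept's exact matching.
- If near matches have the same mass as the genome peptide, check your de novo score cutoff. Wrong variants can outscore the true sequence and pass FDR control, sending its label to the wrong taxon or none. Deleting those hits won't restore the right ones, so filter more strictly (start above 0.99 for Casanovo), search again, and see which spectra switch to Methylomonas.
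- Search the five against NCBI nr with BLASTP's short-query settings. You want Flavobacterium-specific peptides of about ten residues or more, ideally from at least two proteins, with convincing fragment spectra.
- Inspect their isotope envelopes across replicates and at the same retention times in the unlabeled bottles. A heavy envelope in the controls indicates a coeluting ion.
- Look for methanol users such as Methylotenera or Methylophilus among the remaining unknowns, since they are common partners of methanotrophs.

If the five hold up, show the plot and one good envelope beside its control, and say, "Methane-derived carbon appears to reach Flavobacterium, consistent with cross-feeding." Keep any that remain unassigned as a separate group. If the five fail, present them as unresolved too.

Next, add Flavobacterium and methylotroph genomes to the database, or a metagenome of the enrichment if many peptides stay unassigned, and search again. Then sample at roughly 8 hours and days 1, 2 and 4, since cross-feeders should label later than Methylomonas. A parallel bottle with unlabeled methane and 13C-bicarbonate would show how much label can arrive through CO2.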